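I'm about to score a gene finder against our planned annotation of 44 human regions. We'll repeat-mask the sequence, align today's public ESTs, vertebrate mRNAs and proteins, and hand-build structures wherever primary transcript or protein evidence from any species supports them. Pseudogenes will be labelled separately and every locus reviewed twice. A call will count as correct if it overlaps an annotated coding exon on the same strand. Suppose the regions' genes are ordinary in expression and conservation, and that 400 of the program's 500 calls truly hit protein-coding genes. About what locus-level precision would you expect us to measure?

What does this score actually respond to? It registers same-strand overlap with any annotated coding exon, so a true call doesn't need correct boundaries or a complete structure. If the annotation were perfect, I'd get 400 out of 500, and the question is what could move that.

My first worry is that a real gene without transcript or protein evidence would be absent from the reference, making a correct call look just like a false one. To pull precision down to 70%, that would have to affect 50 of the 400 true calls, or one in eight. That seems far too many for ordinarily expressed and conserved human genes. Public ESTs and mRNAs sample many tissues, and a gene missed in human can still be recovered through another vertebrate's transcript or a homologous protein. Even a partial structure will do if it includes a coding exon that the call touches. The genes that escape all these routes tend to be both narrowly expressed and rapidly evolving, so I'd roughly estimate a loss of a few percent of true calls at most.

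Then I ask whether a call could score where no functional gene exists. Pseudogenes are the obvious candidates, because they attract both predictions and protein alignments. But you're labelling them separately and reviewing each locus twice, so calls on them should almost always count as wrong. Accidental overlap is also a small effect, since coding exons occupy only around 1 to 2% of the sequence, and a call that hits one would generally belong among your 400 anyway. A program finding no real genes would score near zero.

So I'd expect you to measure about 80% locus-level precision, perhaps slightly under, at roughly 77 to 80%. Most of the hundred or so unmatched calls will be real false positives.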